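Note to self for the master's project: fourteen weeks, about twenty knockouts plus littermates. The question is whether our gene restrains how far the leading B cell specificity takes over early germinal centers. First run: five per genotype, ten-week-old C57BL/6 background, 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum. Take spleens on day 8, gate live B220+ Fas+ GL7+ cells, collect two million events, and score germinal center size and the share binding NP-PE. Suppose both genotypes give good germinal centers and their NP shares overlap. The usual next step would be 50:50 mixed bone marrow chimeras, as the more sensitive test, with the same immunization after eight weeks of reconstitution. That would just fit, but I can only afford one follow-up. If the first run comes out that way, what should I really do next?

Chimeras would earn their cost if variation between mice, or an effect outside B cells, were hiding your phenotype. They also expose competitive differences between genotypes. But your question concerns competition between specificities, so first consider whether this immunization lets that competition show.

Good germinal centers would rule out failed priming, and two million events should make counting error minor. Day 8 suits a question about early responses. Five mice per genotype could miss a modest effect, but more mice help only if the NP share is free to move.

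That is the doubt that remains. C57BL/6 mice have readily recruited NP-specific precursors, and nineteen haptens per OVA give those cells a large avidity advantage while potentially obscuring carrier epitopes. If your gene restrains the leader, the knockout should raise the NP share, yet NP may already be about as dominant as it can get in the littermates. That ceiling need not appear near 100%, because NP-PE misses cells with low affinity or little surface receptor. Overlapping shares would not prove saturation, but chimeras given the same immunogen would carry the same risk and use over nine weeks of your time.

A sparsely haptenated carrier should narrow NP's advantage and give OVA-specific cells a real chance to compete, leaving room for a loss of restraint to appear. You would have about fifteen knockouts left, and the readout takes eight days.

I am fairly confident this is the more informative follow-up, though the gene may truly have no effect. Skip the chimeras and immunize intact knockouts and littermates with roughly NP3-OVA to NP5-OVA, keeping dose, alum, route and harvest day unchanged. Test the conjugate in a few wild types first to confirm good germinal centers with a lower NP share, and add a labeled OVA probe so that you measure the competitors directly.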